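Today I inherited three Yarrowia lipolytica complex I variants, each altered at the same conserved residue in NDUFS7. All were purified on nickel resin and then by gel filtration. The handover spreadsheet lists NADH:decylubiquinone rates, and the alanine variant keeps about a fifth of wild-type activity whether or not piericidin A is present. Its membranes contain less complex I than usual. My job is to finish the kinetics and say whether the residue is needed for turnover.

Before believing that rate, I need to know which enzyme produces it. Yarrowia's alternative dehydrogenase, NDH2, can come through both columns, and it reduces quinone with NADH regardless of piericidin. It could explain the whole signal. A no-enzyme blank would miss it, and I cannot borrow a correction from wild type because carryover varies. Subtracting the insensitive rate could erase real resistance.

So I will change the donor to 200 µM deamino-NADH, which NDH2 essentially cannot use. Every preparation gets 200 µM decylubiquinone, with and without 1 µM piericidin, plus matching NADH wells. I will also look for an extra band near 60 kDa by SDS-PAGE.

If the variant's deamino-NADH rate is unmoved by piericidin and equals inhibited wild type, I will write "no detectable activity". I will report its low content separately, since scaling up would only magnify background. If its inhibited rate is clearly higher, I will titrate piericidin to test resistance.

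Even complete inactivity would not prove a catalytic role. I would need spectroscopy or a structure to exclude damage to cluster N2.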